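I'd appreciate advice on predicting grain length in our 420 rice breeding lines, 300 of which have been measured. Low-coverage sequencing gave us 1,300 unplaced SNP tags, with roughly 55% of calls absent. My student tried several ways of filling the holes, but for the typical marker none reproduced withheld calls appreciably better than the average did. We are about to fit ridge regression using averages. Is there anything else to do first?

Compare random forest imputation with averages by how well each predicts grain length. Impute all 420 lines at once from genotypes alone, without rounding. Run ridge regression on both versions with matching, repeated folds, and use the one that correlates better with withheld lengths.

Your student's test cannot settle this. Signals too faint to register at individual markers may together reveal kinship, so negligible recovery R² is compatible with better prediction. Heavy missingness like yours is where imputation tends to pay most, although only your own folds can confirm a benefit.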